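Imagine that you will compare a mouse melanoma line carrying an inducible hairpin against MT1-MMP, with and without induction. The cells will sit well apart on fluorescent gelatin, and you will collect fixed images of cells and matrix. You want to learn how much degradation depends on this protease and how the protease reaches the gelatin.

Most people would first outline each cell and count the dark spots inside the outline.

**Question 1. What could that approach miss?**

It ignores spots in open gelatin. In the mouse melanoma line where the pattern is known, depleting MT1-MMP from cells lacking Coronin 1C cuts distant spots more than tenfold. Fewer cells have spots underneath, yet those that do show only a slight fall in count. Under-cell scoring misses the distant change, and adding all spots together hides the contrast. Check whether your own line behaves this way.

**Question 2. How should the experiment be set up and scored?**

Seed equal numbers with open gelatin between them, and give both groups the same incubation, such as 24 hours. Prepare a coverslip without cells to estimate false spots. Find the cell-free area by subtracting thresholded cell area from the field.

Report the percentage of degrading cells as 100 × cells with underlying spots ÷ all cells. Report local activity as underlying spots ÷ degrading cells, and distant activity as outside spots ÷ cell-free area. If outside spots do not exceed the blank, the under-cell measures cover the visible spots, although diffusely acting protease might be missed.

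**Question 3. Would a loss of distant spots show that the protease is secreted?**

It would not. Delivery on vesicles is possible, since such cells release vesicles carrying MT1-MMP and the spots stain for it and the vesicle marker CD63. However, footprints of departed cells have not been excluded.

Track both groups on the same gelatin; every 10 minutes for 16 hours works. Faster movement in the group with more spots leaves travel as a confound. Equal speeds argue against greater travel, but stronger degraders could still leave more footprints. Run zymography and immunoblots on serum-free conditioned medium, loaded by cell count, and compare all three readouts with and without depletion. These checks test release and dependence, without proving that released enzyme makes the spots. If distant spots exceed the blank, report both compartments and leave the delivery route open.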